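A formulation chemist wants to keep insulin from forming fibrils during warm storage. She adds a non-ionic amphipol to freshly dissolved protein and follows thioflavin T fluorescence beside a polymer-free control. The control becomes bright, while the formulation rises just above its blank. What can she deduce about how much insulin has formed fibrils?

The polymer was present before assembly, so it could coat growing fibrils. Roughly, signal above blank = constant × fibril mass × dye accessibility. One reading cannot fix two unknowns. Thus Aβ42 stays dim both when monomer forms abundant fibrils in this polymer and when the polymer traps detergent-formed oligomers without fibrils. Coating remains unproven, and insulin may differ, so she needs a dye-independent observation. She should image both samples at the same age by negative-stain electron microscopy, alongside polymer alone, comparing several fields. Abundant fibrils mean under-reporting, while their absence supports inhibition.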